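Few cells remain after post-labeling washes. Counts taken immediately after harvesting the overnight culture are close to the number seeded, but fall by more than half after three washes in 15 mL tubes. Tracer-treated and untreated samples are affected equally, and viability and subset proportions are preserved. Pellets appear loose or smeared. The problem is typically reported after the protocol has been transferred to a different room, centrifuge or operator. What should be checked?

Check the centrifuge setting first, particularly whether rpm has been entered in place of g. A setting of 300 rpm gives only about 15 to 20 x g in a typical benchtop rotor, leaving many cells in suspension. An rpm value copied from another instrument can also be wrong because the force depends on rotor radius. Use 300 to 400 x g for 8 to 10 minutes, and allow extra time if acceleration is slow. Equal losses in untreated samples point away from the tracer, and losing just a quarter per wash leaves 42% after three.

Next, check the rotor and brake. Fixed-angle rotors spread cells along the tube wall, while hard braking or imbalance can disturb the pellet. Use a balanced swinging-bucket rotor with conical adapters, polypropylene tubes and moderate braking.

Then watch how the supernatant is removed. Vacuum aspiration near the bottom, repeated tipping and leaving tubes standing all cost cells. Remove it promptly with a pipette, leaving 200 to 300 µL. Confirm that the wash buffer still contains protein, such as 0.5% BSA or 2% serum, to limit sticking.

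To distinguish these causes, split one untreated sample between the original and new centrifuges with the same operator. Count cells from the middle of each supernatant before removing it, then respin the discarded liquid at a verified 400 to 500 x g for 10 minutes and count any pellet. Cells in the undisturbed supernatant implicate the spin, while cells appearing only in the discard implicate removal. If neither accounts for the loss, check adhesion to the tube and the resuspension volume and dilution factor used in counting.

Aim for roughly 90% recovery per wash. Until that is restored, use the original centrifuge and keep the supernatants until the final count, since the missing cells can usually be recovered.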